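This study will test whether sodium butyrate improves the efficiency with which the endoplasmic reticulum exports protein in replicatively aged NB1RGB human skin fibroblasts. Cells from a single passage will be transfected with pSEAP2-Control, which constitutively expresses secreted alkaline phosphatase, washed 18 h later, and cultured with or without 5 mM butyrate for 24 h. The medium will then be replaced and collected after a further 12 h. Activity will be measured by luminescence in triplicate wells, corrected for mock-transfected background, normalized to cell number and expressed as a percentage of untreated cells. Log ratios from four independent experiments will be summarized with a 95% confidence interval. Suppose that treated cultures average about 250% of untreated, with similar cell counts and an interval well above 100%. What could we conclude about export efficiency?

The amount of SEAP reaching the medium depends on both how much is made and what fraction is exported. Reading it as export efficiency requires production to be equal between the groups or separately measured.

Butyrate makes equal production unlikely. At 5 mM it inhibits histone deacetylases, and transfected plasmids acquire histones and respond to this inhibition. The SV40 promoter and enhancer in pSEAP2-Control are constitutive, but their output can still rise substantially with butyrate. A 2.5-fold increase in synthesis would explain the entire result and is well within the plausible range. Transfecting before treatment balances plasmid delivery, while normalizing to cell number corrects for cell abundance, but neither corrects expression per cell. Replacing the medium removes previously secreted enzyme, yet leaves accumulated messenger RNA and intracellular SEAP to supply the next 12 hours, even if butyrate is withdrawn.

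Butyrate can also induce endogenous alkaline phosphatase, which untreated mock wells would fail to capture. This is probably a minor contribution, because the endogenous enzyme is mostly membrane-bound and the usual heating and homoarginine steps suppress nonplacental activity. Butyrate-treated mock wells would cover it. Direct interference with luminescence is less plausible still after medium replacement and dilution into assay buffer.

The supported conclusion is that butyrate increases secreted SEAP activity per cell about 2.5-fold. Increased reporter production is the likeliest explanation, and export efficiency could have risen, stayed constant or fallen. The confidence interval cannot distinguish these possibilities. Measuring SEAP messenger RNA and intracellular as well as secreted protein would test the production explanation. A claim specifically about endoplasmic reticulum export needs a pulse-chase measurement of the fraction of newly made SEAP acquiring Golgi-processed glycans over time, or a synchronized cargo-release assay.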